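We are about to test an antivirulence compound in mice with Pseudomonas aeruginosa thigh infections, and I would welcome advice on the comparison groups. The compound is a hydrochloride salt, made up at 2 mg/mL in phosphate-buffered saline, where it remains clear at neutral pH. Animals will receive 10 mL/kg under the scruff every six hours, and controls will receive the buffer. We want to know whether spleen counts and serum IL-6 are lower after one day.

Your two groups are the right ones. The liquid carrying a drug becomes a concern when it has activity of its own. That happens with poorly soluble compounds given in mixtures such as 5% DMSO/40% PEG400, which inhibit P. aeruginosa and can reduce organ counts and inflammation from a remote injection site. Controls then have less disease, and a real benefit can disappear.

Your compound is dissolved in buffered saline alone, so that cause is absent. The buffer group already represents the infection with the same handling and fluid load. You have no reason to reformulate or add another control arm.

Go ahead at 2 mg/mL and 10 mL/kg, which delivers 20 mg/kg per dose. Randomize the mice, give both groups identical volumes at identical times, and code the samples before plating and assay. Size the groups for the smallest reduction that would matter to you. Compare log-transformed spleen counts and IL-6 between groups, with confidence intervals, and read the differences as the effect of the compound.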